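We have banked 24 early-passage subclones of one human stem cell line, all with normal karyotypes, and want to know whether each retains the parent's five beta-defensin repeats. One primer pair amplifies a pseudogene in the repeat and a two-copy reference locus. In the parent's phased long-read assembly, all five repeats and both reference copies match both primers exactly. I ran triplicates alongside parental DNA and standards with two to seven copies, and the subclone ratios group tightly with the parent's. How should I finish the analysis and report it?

You can calibrate, round and report these in the ordinary way. A single primer pair undercounts when a copy carries a variant that blocks priming, which is a real concern in unrelated donors whose pseudogene sequences are unknown. Your subclones all descend from one genome in which every target and reference copy matches the primers. There is no inherited mismatch to hide a copy, and a new mutation in those few bases during brief culture is very unlikely.

1. Inspect the traces. Check that the no-template control is blank and that both peaks are on scale and well above background. Rerun any reaction that fails.

2. For each reaction, divide the target peak area by the reference peak area.

3. Fit a straight line to the standards from the same run, using ratio = a + b × copies. Check that the points follow the line across the range and that the parental DNA comes out at five.

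4. Convert each subclone's ratios with copies = (ratio − a) / b. Calculate the mean and standard deviation of its three estimates.

5. Assign the nearest integer when the replicates agree and their scatter is small compared with the one-copy gap between classes. Use the scatter of the parental replicates as your guide to normal assay noise.

6. Repeat any sample that falls between integers, using a fresh DNA preparation. A persistent intermediate value could indicate a mixed culture, so do not force it into a class.

7. Tabulate the subclone name, passage, mean estimate, standard deviation and integer call. In the methods, describe the calibration and state that the primer sites match the parental assembly.

If the controls pass and the estimates round to five, head the column "Copy number" and state that the subclones retain five copies. You need no additional markers or undercounting footnote for that conclusion.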